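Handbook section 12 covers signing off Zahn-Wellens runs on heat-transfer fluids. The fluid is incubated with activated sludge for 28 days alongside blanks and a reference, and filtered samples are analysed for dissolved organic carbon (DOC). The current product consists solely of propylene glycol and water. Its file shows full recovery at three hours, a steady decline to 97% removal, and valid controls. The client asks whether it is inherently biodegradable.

1. Consider what could leave solution undegraded. Polymers and sorbing chemicals need oxygen uptake measured alongside DOC, because they or their fragments may stick to sludge long after the three-hour sample.
2. Check the composition. Propylene glycol is small, highly soluble and barely volatile, and neither it nor its breakdown products sorb appreciably. Its DOC loss therefore reflects biodegradation.
3. Calculate removal as usual, as 100 × (1 − final DOC/three-hour DOC), using blank-corrected values.
4. Report the fluid as inherently biodegradable, since it comfortably exceeds the usual 70% DOC threshold. No additional run is needed.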